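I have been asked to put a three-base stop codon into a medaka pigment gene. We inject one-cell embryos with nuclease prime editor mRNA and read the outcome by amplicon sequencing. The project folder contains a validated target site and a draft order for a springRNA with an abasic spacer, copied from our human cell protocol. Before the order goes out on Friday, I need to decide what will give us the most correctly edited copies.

I should order a pegRNA with a short homology arm as the lead design. The editor cuts both strands, and a springRNA leaves the second junction to end joining, which is often inexact. An arm probably sets that junction by annealing. In zebrafish embryos, it gives several times more exact insertions.

After the scaffold, I will put about 13 nt of homology template, then the reverse complement of the stop codon, then a primer-binding site of 10–13 nt.

I can't count on the abasic spacer to do the same job. It limits copying of the scaffold, but in zebrafish that brings no detectable gain in exact alleles, despite the benefit in human cells. Exact reads can become a larger share of edited reads simply because there are fewer faulty ones. I will therefore rank guides by yield, meaning exact reads divided by all reads.

This rests on few zebrafish loci, and medaka may differ. I'll inject both designs and sequence about ten embryos individually for each before raising any fish.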